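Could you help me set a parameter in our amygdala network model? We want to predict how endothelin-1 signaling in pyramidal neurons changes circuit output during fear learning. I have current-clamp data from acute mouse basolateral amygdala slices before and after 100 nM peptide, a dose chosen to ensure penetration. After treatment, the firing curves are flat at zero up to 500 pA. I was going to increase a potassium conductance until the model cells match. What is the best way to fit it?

Please collect new curves at about 200 pM before fitting anything. Your slices contain contractile vessels, which endothelin-1 constricts from about 1 nM upward. Recordings become unstable, probably as the tissue shifts, and action potentials disappear. Your dose is roughly 500 times the likely working level, so the flat curves cannot be attributed to neuronal receptors. Fitting them could build an artifact into every network prediction.

Adding controls at 100 nM will not resolve this. Vehicle leaves vessels relaxed, and antagonists block the vascular receptors along with the neuronal ones.

1. Make a 100 nM intermediate by serial dilution. Per 50 mL of bath, use 25 µL for 50 pM, 50 µL for 100 pM and 100 µL for 200 pM.

2. Give each dose to an unexposed slice, comparing images of a large vessel near your cell before and during treatment. Step down if it narrows or the field moves.

3. Settle on the highest dose that preserves vessel diameter and keeps series resistance within 15% of baseline for 30 minutes. This choice matters more than the fitting algorithm. Support for 200 pM is limited, and concentrations between it and 1 nM are uncharacterized, so do not skip the imaging.

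4. Rebuild the curves with 500 ms injections spanning 0 to 500 pA, interleaving vehicle recordings of equal duration. Expect fewer spikes and a higher threshold current, with firing preserved under strong drive.

5. Check at this dose whether the ETB antagonist BQ-788, at 2 nM, prevents the shift. Include the antagonist alone, because it can increase firing.

6. Fit the baseline model, then adjust it to reproduce the vehicle-corrected changes in threshold and frequency. Carry their uncertainty into the network simulations.

Describe the parameter as applying to that concentration only, and label the potassium mechanism as an assumption, since firing curves alone do not identify a channel.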